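A procedure that clears away unwanted material can also remove loosely attached parts of the specimen. When leaf cells are opened with detergent for antibody staining, the protein complex ARP2/3 can wash out and seem naturally scarce, probably because aldehyde fixation secures it inadequately. Crosslinking it beforehand keeps it in place.

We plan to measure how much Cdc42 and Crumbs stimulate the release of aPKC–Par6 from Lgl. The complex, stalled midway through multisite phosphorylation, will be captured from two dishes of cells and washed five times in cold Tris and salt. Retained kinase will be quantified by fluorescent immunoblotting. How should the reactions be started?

Here too, the specimen is extracted before it is examined, and its sturdy parts cannot vouch for its labile ones. The proteins persist, as the leaf's cell structure does, while ADP from the last phosphate transfer is probably lost. ATP can then bypass the slow exchange thought to be under regulatory control, so stimulation is underestimated.

Unlike ARP2/3, ADP can be replaced after the event. Preload the beads with 10 µM ADP and 10 mM MgCl₂, for long enough that ATP-only release stops declining. Do not wash again. Start parallel reactions at 16 °C with buffer, 100 µM ATP, regulators, or both, using 1.4 µM active Cdc42, 100 µM GTPγS and 100 µM Crumbs peptide as the regulator mixture.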